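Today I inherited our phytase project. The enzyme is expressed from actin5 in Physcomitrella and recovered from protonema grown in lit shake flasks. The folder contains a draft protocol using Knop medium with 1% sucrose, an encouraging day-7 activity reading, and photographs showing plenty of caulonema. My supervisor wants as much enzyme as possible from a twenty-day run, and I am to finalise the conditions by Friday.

Actin5-driven product in sucrose-fed moss can look normal at one week and be almost gone before three. My early reading therefore cannot justify this protocol. Nor can the photographs, because sugar and auxin both produce caulonema while having opposite effects on yield.

I will drop the sucrose and grow triplicates with and without 10 µM 1-naphthaleneacetic acid, sampling through day 20. Activity per gram times harvested fresh weight will decide the winner. Since the evidence comes from a single line, three additional sucrose flasks will show whether ours responds similarly.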